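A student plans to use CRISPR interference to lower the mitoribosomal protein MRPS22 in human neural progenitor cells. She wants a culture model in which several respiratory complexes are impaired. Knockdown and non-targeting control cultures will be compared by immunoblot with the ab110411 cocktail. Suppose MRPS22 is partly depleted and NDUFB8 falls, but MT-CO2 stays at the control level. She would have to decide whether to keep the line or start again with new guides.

Question 1. Would this blot justify discarding the line because only complex I is affected?

Answer. No. MT-CO2 is the cocktail's only view of complex IV, and the presence of one subunit does not show that a complex is assembled or working. In skin fibroblasts partly lacking another mitoribosomal protein, MRPL42, the MT-CO2 band looks normal although complex IV activity and nuclear-encoded COX4 are low. The cocktail detects their NDUFB8 loss and so makes a combined deficiency seem restricted to complex I. Relying on it here could cost the student the very model she wants.

Question 2. What should she do to find out whether complex IV is affected?

Answer. Above all, she should include a complex IV enzyme assay and a COX4 blot in her first experiment. She should divide each harvest between the assay and a lysate, then use that lysate for both the cocktail and COX4. Because COX4 travels near NDUFB8 on the gel, it needs its own membrane or detection channel. All bands should be measured within the linear range and normalized to total protein. COX4 is unsuitable as a loading control because the knockdown may lower it. Finally, she should calculate knockdown-to-control ratios for MT-CO2, COX4 and activity, and set them side by side.

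Question 3. How should those results determine the fate of the line?

Answer. Low COX4 beside normal MT-CO2 would signal a loss that escaped the cocktail, and low activity would confirm deficient complex IV. A low MT-CO2 band would also have been informative, as it can fall in fibroblasts with MRPL44 defects. COX4 is not established as the more sensitive marker for MRPS22 or for neural progenitors, so she should let activity settle any disagreement between bands. If both subunits and activity match the controls, she can try other guides. If activity is down together with NDUFB8, she should keep the line as her model of combined deficiency.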